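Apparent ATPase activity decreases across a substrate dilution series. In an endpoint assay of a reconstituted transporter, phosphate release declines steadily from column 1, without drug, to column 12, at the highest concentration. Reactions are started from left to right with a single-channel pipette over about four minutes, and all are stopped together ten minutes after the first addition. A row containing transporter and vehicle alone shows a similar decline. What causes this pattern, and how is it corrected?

The decline comes from unequal reaction times. Column 1 incubates for ten minutes but column 12 for only six, which alone lowers phosphate release by about 40%. The matching decline with vehicle shows that the drug is not needed to produce it.

Give every well the same incubation by starting and stopping with a multichannel pipette, or by stopping in the same order and at the same pace as the starts, such as one column every 20 seconds. The vehicle row should then be flat. If a slope remains, check for uneven plate temperature.

Existing data can be provisionally rescued by subtracting blanks and dividing by each well's actual incubation time, provided phosphate release was linear. Repeat the titration before reporting an EC50.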